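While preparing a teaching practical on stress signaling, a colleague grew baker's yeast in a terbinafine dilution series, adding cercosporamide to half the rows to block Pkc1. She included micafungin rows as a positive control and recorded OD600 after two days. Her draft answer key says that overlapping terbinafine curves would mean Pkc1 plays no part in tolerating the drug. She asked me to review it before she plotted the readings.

Repeat the terbinafine rows with staurosporine before writing that answer. In Candida albicans, cercosporamide can miss a Pkc1 contribution that staurosporine and genetics both reveal, and it reportedly makes hypersensitive mutants resistant to terbinafine. The micafungin control cannot catch this, because it only shows that the inhibitor is active. Compatibility has to be established for each partner drug.

The Candida evidence is limited and may not transfer to baker's yeast, so she should check directly. If a terbinafine-hypersensitive strain is available, she can expose it to an inhibitory dose with and without each inhibitor. Rescue disqualifies a negative result from that pairing.

The dose also needs setting afresh. She should test doubling concentrations of staurosporine from about 5 to 1,000 ng/mL and use the highest that retains around 90% of growth. After 48 hours at 30°C, she should subtract blanks, normalize each row to its own terbinafine-free well, and compare the lowest concentrations giving 80% inhibition. The key should say that a decrease supports Pkc1 involvement without proving it, since staurosporine also inhibits other kinases.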